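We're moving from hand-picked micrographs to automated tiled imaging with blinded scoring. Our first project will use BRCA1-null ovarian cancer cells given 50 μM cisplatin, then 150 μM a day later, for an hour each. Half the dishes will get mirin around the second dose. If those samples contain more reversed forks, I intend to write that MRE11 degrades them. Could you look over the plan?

Automated imaging leaves the same ambiguity. On this schedule, mirin brings back reversed forks and reduces visible gaps, yet DNA fibers show no degradation. Add matched fibers with and without mirin, and have your scorers record daughter-arm gaps away from the junction.

If tracts are intact, try the mirin comparison in identically treated BRCA-proficient cells, including a control without the first dose. A rise from low reversal would favor forks being diverted from repriming, while no change decides nothing.

"MRE11 degrades reversed forks" goes too far without tract shortening that mirin prevents. Absent that, write "fork reversal was mirin-sensitive."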